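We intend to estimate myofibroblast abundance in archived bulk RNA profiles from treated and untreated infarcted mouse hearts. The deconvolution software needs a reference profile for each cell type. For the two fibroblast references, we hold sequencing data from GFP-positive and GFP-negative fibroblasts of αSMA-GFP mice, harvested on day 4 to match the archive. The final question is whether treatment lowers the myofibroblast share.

The first task is to validate the references, because every abundance estimate inherits their errors. On day 4, GFP is right about nine times in ten when present, but appears in only about a fifth of αSMA-positive cells. The supposed negative reference would carry considerable myofibroblast RNA, so the software could assign real myofibroblasts to it.

Matched hearts will be co-stained for GFP and αSMA within the fibroblast gate. We will count agreement in each direction and the percentage of GFP-negative cells containing αSMA. The expected shortfall rests on one reporter line, so our own counts will decide. Keeping the references requires agreement above 90% both ways and contamination under 10%.

Otherwise, we will rebuild them from fixed day 4 fibroblasts sorted by αSMA antibody, admitting only double-negative cells to the comparator. RNA quality, Acta2 separation and compatibility with the archived libraries will be checked first. Day 10 references would separate well on GFP but represent a different stage of healing.

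Treatment groups will be compared only after the references pass.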